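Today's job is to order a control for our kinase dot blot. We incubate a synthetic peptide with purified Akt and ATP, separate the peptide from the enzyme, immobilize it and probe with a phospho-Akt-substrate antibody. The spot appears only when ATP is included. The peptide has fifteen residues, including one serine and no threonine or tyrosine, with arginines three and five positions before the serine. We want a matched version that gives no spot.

Most people would swap the serine for alanine and expect a blank. Have I any reason to doubt that? The prediction fails when a substrate carries several phosphorylated basic sites, because this antibody can bind even those missing the −5 arginine. My peptide has just one residue that can accept phosphate, so there is no second site to sustain the signal. I will order the single alanine variant and spot equal amounts of both peptides after reactions with and without ATP. I expect the variant to stay at background.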